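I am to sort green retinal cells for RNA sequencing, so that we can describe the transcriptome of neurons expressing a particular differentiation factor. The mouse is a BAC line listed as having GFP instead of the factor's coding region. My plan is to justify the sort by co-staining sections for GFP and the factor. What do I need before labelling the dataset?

My label depends on that stain. If the construct retains a native fragment, my antibody might detect the GFP fusion, and I could see perfect overlap while sorting the wrong neurons. That staining artifact occurs in Lhx4::EGFP mice, so I should check.

I'll sequence the junction, compare retained residues with the immunogen, and stain transgenic beside nontransgenic retina without anti-GFP. Meanwhile, I'll compare GFP in transgenics and the factor in age-matched nontransgenics against an independent cell-type marker. That can only show population agreement, so for now I'll label the dataset "GFP-positive cells".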